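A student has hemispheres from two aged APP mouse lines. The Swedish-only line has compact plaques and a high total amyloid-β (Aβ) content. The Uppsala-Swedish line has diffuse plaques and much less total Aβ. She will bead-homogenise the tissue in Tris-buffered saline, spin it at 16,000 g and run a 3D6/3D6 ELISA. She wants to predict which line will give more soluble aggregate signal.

1. Ranking by total Aβ is usual, but it counts material that never reaches the well. Which material?

Dense plaque cores mostly stay in the pellet.

2. Which line should she expect to lead?

Uppsala-Swedish may lead, even with fewer small oligomers, probably because homogenised diffuse plaques remain suspended at 16,000 g.

3. How can she check this thinly supported prediction?

She should respin part of each supernatant at 100,000 g and assay both parts. Removing large fragments may reverse the ranking, so she must choose by plaque compactness and spin force together.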